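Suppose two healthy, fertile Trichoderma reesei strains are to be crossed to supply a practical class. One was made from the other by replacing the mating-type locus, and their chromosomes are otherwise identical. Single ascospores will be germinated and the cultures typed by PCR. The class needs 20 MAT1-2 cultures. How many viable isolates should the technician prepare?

Begin with meiosis, which passes each mating-type allele to half of the spores. If MAT1-2 spores become cultures with probability a, and MAT1-1 spores with probability b, the MAT1-2 share of the collection is p = a/(a + b).

Recovered progeny do not always come out even. The mutagenized strain RutC30, crossed with the CBS999.97 derivative A2, gives only about a quarter MAT1-2. For that reason, crosses with mutagenized, rearranged or divergent parents call for typing about 100 unselected progeny before the numbers are fixed.

These two healthy parents, however, are identical outside the mating-type locus. No linked damage or lineage difference is segregating, so we can take a = b, which gives p = 1/2.

Among N isolates, the MAT1-2 count then has mean N/2 and standard deviation √N/2. Forty isolates supply 20 on average. For about 95% assurance, require N/2 − 1.645 × √N/2 ≥ 20, which is met at N = 52. The technician should prepare 52 viable isolates on the ordinary 1:1 expectation, without a pilot.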